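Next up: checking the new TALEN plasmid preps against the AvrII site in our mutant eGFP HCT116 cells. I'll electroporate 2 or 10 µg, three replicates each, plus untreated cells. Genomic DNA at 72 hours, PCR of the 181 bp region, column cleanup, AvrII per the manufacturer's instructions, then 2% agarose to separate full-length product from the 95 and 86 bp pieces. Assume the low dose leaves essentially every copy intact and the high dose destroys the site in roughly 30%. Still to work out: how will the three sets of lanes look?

An intact site converts the 181 bp product into 95 and 86 bp pieces. These will probably merge on 2% agarose, but will separate readily from full-length DNA.

Nonspecific resistance to digestion could mimic editing. However, the substrate is freshly synthesised, column-purified PCR product, so cellular methylation, bound proteins and electroporation residues are essentially absent. Enzyme capacity matters slightly more: roughly 200 ng of amplicon carries 1.7 pmol of sites, far more than the same mass of the DNA used to define a unit. Several units normally cope with such a load, and any shortfall would also appear in equally loaded untreated lanes. It would not selectively leave a third of the high-dose product uncut.

Late PCR cycles can also reanneal mutant and intact strands into heteroduplexes that resist AvrII. With 30% mutant strands, completely random reannealing would leave 0.7 × 0.7, or 49%, cleavable. The uncut share could therefore rise from 30% towards 50%, changing the intensity but not the pattern.

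The untreated and 2 µg lanes should look alike, with one broad band near 90 bp and little or nothing at 181 bp. All three 10 µg lanes should show that same lower band plus a clear band at about 181 bp, holding roughly a third of the signal, or up to half if PCR reached its plateau. Small indels may make it slightly fuzzy. That extra band, above any untreated background, indicates TALEN disruption of the site.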